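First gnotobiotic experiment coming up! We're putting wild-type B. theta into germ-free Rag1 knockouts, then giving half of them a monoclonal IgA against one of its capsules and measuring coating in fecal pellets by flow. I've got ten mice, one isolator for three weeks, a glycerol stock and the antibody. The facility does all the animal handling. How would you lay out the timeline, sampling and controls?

I'd colonize all ten, then compare five IgA mice with five vehicle controls (isotype IgA if available), using two cages per group.

Collect germ-free pellets on day 0, then gavage about 10^8 CFU of overnight anaerobic culture. Plate pellets on days 3, 7 and 14, piloting the stain on day 7. On days 14 to 18, gavage IgA daily, starting around 100 µg in bicarbonate. Sample at 0, 4, 8 and 24 hours after the first and last doses, since coating is transient. Collect cecal contents on day 19.

Split each sample three ways: DNA dye alone, dye plus anti-IgA, and both after saturating with your monoclonal. B. theta switches among eight capsules, so that last tube distinguishes poor delivery from absent target. Test your inoculum this way beforehand.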